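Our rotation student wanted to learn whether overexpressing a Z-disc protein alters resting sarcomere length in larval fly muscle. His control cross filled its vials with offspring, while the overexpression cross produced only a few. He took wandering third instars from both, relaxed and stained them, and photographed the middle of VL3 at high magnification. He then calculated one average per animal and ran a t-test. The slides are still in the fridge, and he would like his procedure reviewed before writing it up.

Among third instars, bigger larvae generally have longer fibres and longer sarcomeres. Crowded vials tend to yield smaller animals, so this t-test may credit the transgene with an effect of growth. Close-ups alone cannot separate the two.

He should reimage each VL3 from end to end and graph sarcomere length against fibre length for each cross. Reports from other laboratories are mixed, and this will show whether the trend applies here.

For the definitive experiment, he should rear larvae at equal density, select similar sizes and pin them uniformly. He should decide beforehand which fibre lengths qualify, using 400–500 µm if both crosses cover it. He can then average qualifying fibres per animal, state how many were dropped and check that the groups have comparable fibre lengths. Fitting `sarcomere_length ~ genotype + fibre_length + batch`, with a test for differing slopes, provides a second check.

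Neither cross should contribute Tubby larvae, as that marker shortens sarcomeres. Any remaining lengthening warrants a crawling assay, since weak contraction can produce it. If overexpression causes hypercontraction, he should also present unrestricted results and body mass.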